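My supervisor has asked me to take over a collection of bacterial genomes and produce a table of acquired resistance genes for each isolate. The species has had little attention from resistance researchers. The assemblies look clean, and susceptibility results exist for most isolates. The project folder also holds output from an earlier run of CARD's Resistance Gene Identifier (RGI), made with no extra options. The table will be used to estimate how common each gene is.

I cannot build the table from that old run. It contains only Perfect and Strict hits, and Strict depends on a per-gene bitscore cutoff that may tolerate very few substitutions. If this species mostly carries one slightly different variant, I could report zero carriers from flawless assemblies.

First, and most importantly, I will redo every genome using `rgi main --include_loose`. I will not rely on `--include_nudge`, which promotes Loose hits of at least 95% identity regardless of length.

Second, I will filter protein homolog hits in all categories, since even a Strict hit can have poor identity. My starting rule is a minimum of 80% identity and 80–120% of reference length, with the alignment extending over most of the reference.

Third, because that rule is unvalidated, I will rank the hits by identity and see whether close matches separate from the mass of distant ones. I will examine anything in between, and anything whose `Best_Hit_Bitscore` sits just beneath `Pass_Bitscore`.

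Fourth, I will screen every assembly with ResFinder and retain its imperfect matches.

Fifth, I will mark a gene present when it is intact and both programs support it, using direct alignment where they differ. Neighbouring mobility genes or GC content unlike the rest of the genome would support acquisition.

Sixth, I will set the calls beside the susceptibility data. Unexplained resistance will send me to the annotation and accessory genes, and any candidates will be listed separately. Point mutations, as in gyrA, need their own analysis, and a sequence match does not prove function.

Negative cells will read "not detected", with versions and thresholds in a footnote. There is little evidence on how often RGI misses genes this way, and its defaults can change, so I will also run a known carrier of any relevant variant if we have one.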